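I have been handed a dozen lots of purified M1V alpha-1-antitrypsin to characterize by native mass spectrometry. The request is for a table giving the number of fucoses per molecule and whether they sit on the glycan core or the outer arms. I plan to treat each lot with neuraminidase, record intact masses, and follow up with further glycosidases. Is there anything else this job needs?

M1V and neuraminidase together make me pause. The monofucosylated form gives relatively more elastase complex than the non-fucosylated form, and digestion wipes out that difference. If I were asked how the native protein binds, I would need to measure an untreated aliquot too.

But my table holds only counts and linkages, and nobody is drawing a binding conclusion from it. Neuraminidase leaves fucose attached, so the thing I am counting survives. Digestion actually helps, because two fucoses add 292 Da and one sialic acid adds 291 Da, and stripping the sialic acid removes that ambiguity.

I will use 1 unit of enzyme per 50 μg of protein in 100 mM sodium citrate, pH 5.5, overnight at 37°C, then exchange into 200 mM ammonium acetate. Within each glycan composition, I will count steps of 146 Da. Further digests with glycosidases of known specificity will let me assign core and outer-arm fucose.

The usual workflow suits this request, so I will digest all the lots and fill in the table from those spectra.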